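Iodine coupling is meant to join a thiourea to an amine, making a guanidine. With a secondary amine as the partner, the customary bulky base competes for the reactive intermediate and turns some into side products. A base that cannot form those products improves the yield.

Protein identification software has a comparable difficulty. Each spectrum is awarded to one peptide sequence, so admitting doubtful predictions to the database lets near misses beat the truth. Both procedures lose output because rivals draw on something limited.

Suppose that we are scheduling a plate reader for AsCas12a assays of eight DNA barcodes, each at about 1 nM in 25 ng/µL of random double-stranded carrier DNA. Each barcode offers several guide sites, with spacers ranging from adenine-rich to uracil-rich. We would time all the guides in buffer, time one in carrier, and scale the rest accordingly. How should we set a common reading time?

The carrier is the rival here, and the enzyme is what it draws on. Chance partial matches detain the enzyme, so signals arrive late, although the enzyme is not consumed as the intermediate is. A schedule scaled from a lightly affected guide would score slower barcodes as weak or absent.

One correction factor won't serve, even though random DNA offers every guide equally many decoys. For reasons not yet established, delay tracks the first eight spacer bases. Expect about 1.5-fold for purine-rich, low-GC seeds, and severalfold for uracil-rich ones. For each barcode, favour a seed with at least five purines, chiefly adenines. Measure every chosen guide's time to half plateau in carrier, in triplicate with no-target controls subtracted, and base the booking on the slowest.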